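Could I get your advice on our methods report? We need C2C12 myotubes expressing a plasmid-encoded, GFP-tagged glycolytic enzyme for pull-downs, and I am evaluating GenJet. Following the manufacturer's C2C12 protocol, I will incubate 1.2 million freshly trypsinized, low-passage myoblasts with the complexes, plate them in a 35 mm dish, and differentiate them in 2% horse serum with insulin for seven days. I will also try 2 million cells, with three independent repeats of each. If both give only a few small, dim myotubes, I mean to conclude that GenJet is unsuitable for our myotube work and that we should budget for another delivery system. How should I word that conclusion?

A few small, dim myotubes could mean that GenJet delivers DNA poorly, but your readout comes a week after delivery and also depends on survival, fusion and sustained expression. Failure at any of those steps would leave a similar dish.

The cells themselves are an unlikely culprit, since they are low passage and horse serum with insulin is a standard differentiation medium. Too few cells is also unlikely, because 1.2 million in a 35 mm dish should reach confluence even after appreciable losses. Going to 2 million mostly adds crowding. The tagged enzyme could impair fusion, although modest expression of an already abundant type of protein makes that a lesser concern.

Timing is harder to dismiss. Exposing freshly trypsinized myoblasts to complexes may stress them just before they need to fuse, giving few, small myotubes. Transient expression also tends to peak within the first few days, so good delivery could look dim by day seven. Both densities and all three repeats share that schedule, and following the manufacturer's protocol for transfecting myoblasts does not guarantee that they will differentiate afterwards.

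Your tag is GFP, so fading is easy to recognise by viewing the same live dish on days two and seven. Fading would not make myotubes few and small, however, which points back to the handling. When could the cells receive DNA with least disturbance? Waiting until after fusion is unattractive, since formed myotubes generally transfect poorly. That leaves myoblasts that are already attached and nearly confluent. They keep their contacts, and prompt differentiation limits the divisions that dilute the plasmid.

This argument picks the trial but cannot predict the yield. It has been observed experimentally that GenJet used this way tends to preserve fusion and give useful expression a week later. Support is limited and may not extend to your enzyme, and why suspended cells fare worse remains unsettled.

Write: "GenJet transfection in suspension yielded few, small, weakly fluorescent myotubes; transfection of attached myoblasts remains to be evaluated." A broader conclusion risks blaming the reagent for the procedure. Before budgeting for a replacement, transfect a monolayer at about 95% confluence and switch to differentiation medium roughly 3.5 hours later, checking GFP on days two and seven.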